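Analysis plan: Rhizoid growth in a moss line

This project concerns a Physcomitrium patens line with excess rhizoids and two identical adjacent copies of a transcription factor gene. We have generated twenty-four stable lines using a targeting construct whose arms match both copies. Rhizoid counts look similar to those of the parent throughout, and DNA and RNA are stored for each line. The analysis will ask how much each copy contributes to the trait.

Pooling the lines could suggest redundancy even if the influential copy was never disrupted. Identical targets need not yield mutants equally often. Evidence for this is limited and comes from bacteria, so we will measure recovery in our own material.

Before analyzing counts, we will classify every insertion by PCR, pairing a primer beyond the insertion with an outside anchor for copy one or a junction anchor for copy two. Lines with collapsed duplications or ambiguous structures will be reported separately.

Each independent integration will count once. If both classes exist, we will compare each with the parent and with the other. If one is absent among n events, we will report its 95% upper share as 1 − 0.05^(1/n) and label it untested, without inferring lethality.

We will then attempt targeting through position-specific sequence, check whether transcript greatly exceeds twice the single-copy level, and compare junction-plus-promoter, native-promoter and empty reporters alongside growth. These expression results can implicate a copy, but we will claim necessity only after disrupting it.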